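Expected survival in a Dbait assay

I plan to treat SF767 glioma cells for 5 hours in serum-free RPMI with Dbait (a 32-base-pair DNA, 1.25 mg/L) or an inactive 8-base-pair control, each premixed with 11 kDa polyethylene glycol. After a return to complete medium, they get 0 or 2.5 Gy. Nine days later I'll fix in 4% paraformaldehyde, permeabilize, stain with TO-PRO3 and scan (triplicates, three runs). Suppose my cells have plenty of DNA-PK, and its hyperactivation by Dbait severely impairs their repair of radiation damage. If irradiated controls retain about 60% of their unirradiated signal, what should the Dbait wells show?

During the five-hour incubation, an SF767 cell is bathed in roughly 60 nM Dbait, a strongly negatively charged duplex that cannot diffuse through its membrane. To hyperactivate DNA-PK, that DNA must be taken up, escape from endosomes and reach the enzyme. The carrier specified is polyethylene glycol, which is neutral. It does not form charged complexes with DNA, bind it to the cell surface or promote endosomal escape. Those are properties of the cationic polymer polyethylenimine, with which it may have been confused. Concentrated polyethylene glycol can crowd DNA and fuse membranes, but a premix diluted into culture medium will not act that way.

The cell therefore encounters essentially naked DNA. It may drink in a little, but most of that remains in vesicles and is degraded. Sensitization would require enough to escape to disrupt damage signalling in much of the population, which is unlikely at this concentration. The medium change then removes the extracellular supply. When the radiation arrives, the cell's DNA-PK is available as usual, and repair proceeds normally. Five hours without serum may briefly slow growth, but the controls experience the same pause. Nine days later, TO-PRO3 reports the DNA of the cells that have grown, with no reason for the two treatments to differ.

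As written, the irradiated Dbait wells should retain about 60% of their unirradiated signal, essentially the same as the controls, and the unirradiated wells should also be similar. This would reflect failed delivery and would not show that SF767 resists Dbait. Check the reagent, and complex both DNAs with 11 kDa polyethylenimine or another validated transfection agent at a tolerated dose. Confirm activity in unirradiated cells by pan-nuclear γH2AX staining at the end of treatment. With effective delivery, the stated assumptions predict a signal clearly below 60%, although they do not fix its value.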